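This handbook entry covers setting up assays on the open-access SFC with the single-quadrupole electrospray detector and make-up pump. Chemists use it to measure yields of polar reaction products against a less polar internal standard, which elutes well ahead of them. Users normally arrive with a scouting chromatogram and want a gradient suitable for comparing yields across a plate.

1. Find the modifier percentage at which the first product elutes, allowing for gradient delay, because the analytes should determine the start.
2. Start a few points lower, such as 12% for 16%. Starting low to retain the standard puts it in CO2-rich eluent, where spray pulsing can scatter its area, and every yield, despite make-up flow and steady retention.
3. Compare area and ratio precision over about six injections each at this start and a lower one, because the supporting evidence is thin.
4. Check resolution and clearance from the solvent front, because retention will decrease.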